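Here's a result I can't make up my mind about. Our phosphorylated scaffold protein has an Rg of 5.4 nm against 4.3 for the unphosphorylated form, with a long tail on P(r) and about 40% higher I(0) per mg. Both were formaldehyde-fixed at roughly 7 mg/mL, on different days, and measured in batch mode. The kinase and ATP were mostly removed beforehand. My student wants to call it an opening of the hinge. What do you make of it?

My bet is cross-linked oligomers. I(0) per mg tracks weight-average mass, which hinge opening would leave unchanged. Having 40% of the protein in dimers would give your increase and could explain both Rg and the tail. Formaldehyde fixation at 7 mg/mL invites this, so check each day's dose and timing. The 1% used on cells can aggregate purified protein within 10 minutes, and even 0.1% can do so beyond about 20 minutes. Phosphorylation could also drive real self-association.

1. Run both SAXS samples on SDS-PAGE without boiling, which reverses formaldehyde links. More oligomer in the phosphorylated lane would support this reading. Mass photometry is a good alternative.

2. Estimate mass from your existing curves using the volume of correlation, which needs no concentration. Check A260/A280 too, although residual ATP would inflate a UV concentration and lower I(0) per mg.

3. Repeat unfixed by SEC-SAXS, ideally with MALS, alongside a mock reaction lacking ATP. If only batch mode is available, measure fresh SEC fractions at about 0.5, 1 and 2 mg/mL against column buffer. Higher mass without fixation would point to real association.

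4. If fixation is essential, titrate BS3 in amine-free buffer, as it usually preserves overall shape. Failing that, use 0.1% formaldehyde for 10 to 20 minutes. Treat both side by side at 0.5 mg/mL or less, quench, isolate the monomers and compare with the unfixed curves.

Your student has a case if the phosphorylated form retains its larger Rg at the same mass as the control.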